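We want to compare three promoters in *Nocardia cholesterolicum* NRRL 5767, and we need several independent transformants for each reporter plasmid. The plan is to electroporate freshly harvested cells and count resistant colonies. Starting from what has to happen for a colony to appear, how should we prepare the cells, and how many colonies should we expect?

A true transformant comes from a cell that reaches the cuvette, survives the pulse, takes up DNA and grows under selection. We can therefore write:

Transformants = cells pulsed × fraction surviving × fraction of survivors taking up DNA × fraction of those forming colonies.

Washing is meant to remove salts, but it can also alter these terms, so chilling is useful only if it helps their product. In fresh NRRL 5767, ice-cold preparations give very few transformants, and those washed at room temperature give many more. The two have not been run side by side, which leaves room for other preparation differences to contribute.

The plate reports only the product, so it cannot tell us which term changed. Experience shows less clumping at room temperature, but nobody has tested whether clumps lower the yield. Temperature might instead act on the envelope and change uptake or survival. It follows that a smooth suspension is no measure of success. We must choose by transformants, and that leads to the following procedure.

1. Grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80 to an OD600 of about 1.2.
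2. Harvest at 2,400 × g and 15 °C for 10 minutes.
3. Wash three times in room-temperature deionized water and once in room-temperature 10% glycerol. This is the important departure from habit.
4. Resuspend in 0.75 mL of 10% glycerol, place on ice and use immediately.
5. Pulse separate aliquots with each plasmid and one without DNA, then recover and plate under selection.
6. Count the colonies and confirm several by PCR.

The product remains small, so expect tens of colonies from several micrograms of plasmid. That is enough for a few clones per promoter. Prepare the cells with room-temperature washes and carry the confirmed clones into the reporter assay.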